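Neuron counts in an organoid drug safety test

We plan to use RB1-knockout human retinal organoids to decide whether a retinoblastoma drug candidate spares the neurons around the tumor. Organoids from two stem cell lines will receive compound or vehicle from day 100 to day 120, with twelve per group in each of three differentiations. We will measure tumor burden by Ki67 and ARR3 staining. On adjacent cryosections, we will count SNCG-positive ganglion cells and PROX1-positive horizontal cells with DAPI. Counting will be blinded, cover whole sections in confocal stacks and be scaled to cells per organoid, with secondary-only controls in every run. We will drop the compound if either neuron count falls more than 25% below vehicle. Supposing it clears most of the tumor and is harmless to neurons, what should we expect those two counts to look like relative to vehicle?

Knocking out RB1 gives you a tumor, but it also removes a brake on the cell cycle in every other lineage in the organoid. Cells that have switched on ganglion or horizontal cell markers may keep dividing when they should have stopped. PROX1 also appears in retinal progenitors, and retinoblastoma cells can take on ganglion-like features, so neither PROX1 nor SNCG guarantees that you are looking at a healthy, postmitotic neuron.

Your vehicle counts are therefore likely to include some of the abnormal cells that the drug is meant to kill. Purely as an illustration, suppose a vehicle organoid has 600 true neurons and 400 tumor or other cycling cells carrying the same marker. Removing 90% of the second group leaves 640 cells. That is a 36% fall without a single neuron lost, and you would drop the compound. At that level of clearance, abnormal cells need to make up only about 28% of either count to trip your rule.

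Your existing controls would not catch this. Ki67 and ARR3 on adjacent sections cannot tell you which individual SNCG or PROX1 cells belong to the tumor. Secondary-only controls will look clean, because the staining is real. Whole-section counts scaled per organoid do deal with the apparent enrichment of neurons as the tumor shrinks, but blinding and replication would simply reproduce the misclassification. Ganglion cells also dwindle naturally at this age. Matched vehicle accounts for that loss, although it leaves fewer real neurons to dilute any contaminating cells.

So I would expect both counts to come out below vehicle, possibly by more than 25%, even with a harmless compound. I am fairly confident of the direction, but unsure of the size, which may differ between the markers.

I would move Ki67 and ARR3 onto the same sections as each neuronal marker and apply the 25% rule only to cells negative for both. Because resting tumor cells could still slip through, also treat RB1-intact organoids from the same parental lines, and check that neurons are lost there before calling a remaining drop toxicity.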